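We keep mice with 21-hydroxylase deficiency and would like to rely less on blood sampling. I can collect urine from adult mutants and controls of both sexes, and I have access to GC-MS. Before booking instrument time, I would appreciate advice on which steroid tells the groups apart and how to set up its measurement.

Urinary steroids reflect both what the adrenal releases and how the body processes it. Lacking adrenal CYP17A1, your adult mutants accumulate progesterone, and mouse metabolism then hydroxylates it repeatedly. The resulting marker in both sexes is tetrahydroprogesterone with three more hydroxyl groups, probably at 6, 11 and 16. Reasoning from humans predicts too few hydroxyls and misses it.

Collect 24-hour urine, prepare methyloxime-trimethylsilyl derivatives and acquire full scans. Compare mutants with controls of the same sex, including peaks without library matches. Calculation predicts m/z 683, 652 and 562, but tetrahydrocortisol fits those too, so judge the candidate by its retention index and whole spectrum. Then select observed ions for quantification and confirmation. Without an authentic standard, you have a provisional identity and semiquantitative values.

Reduced tetrahydrocorticosterone can back up a result in a female. It says nothing about a male, because it is undetectable in wildtype males too.

Finally, check sex-specific thresholds in fresh genotyped animals and against plasma progesterone. The evidence is confined to one line and age, and diagnostic accuracy is unknown.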